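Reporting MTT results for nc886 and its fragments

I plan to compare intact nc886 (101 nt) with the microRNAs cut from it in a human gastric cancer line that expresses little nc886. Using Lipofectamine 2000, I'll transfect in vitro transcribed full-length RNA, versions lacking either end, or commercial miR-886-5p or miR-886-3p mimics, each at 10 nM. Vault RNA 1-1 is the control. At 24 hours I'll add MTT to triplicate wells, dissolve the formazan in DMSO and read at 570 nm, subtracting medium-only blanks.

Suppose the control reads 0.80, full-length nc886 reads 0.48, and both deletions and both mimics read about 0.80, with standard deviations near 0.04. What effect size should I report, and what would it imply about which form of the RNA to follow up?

Let's start with the arithmetic. We have 0.48 over 0.80, or 60% of control. The gap of 0.32 is eight times the standard deviation, and triplicates give us a rough 95% interval of 30 to 50% for the reduction, reflecting well-to-well scatter only.

Could the mimics look inactive because they never worked? Small duplexes are easy cargo for Lipofectamine 2000, 10 nM is an ordinary effective dose, and loading into Argonaute takes hours. The full-length effect also suggests that these cells take up RNA. We would need both mimics to fail under conditions that suit them, which is unlikely. A slower microRNA effect could emerge after 24 hours, but it wouldn't explain this result. If the full-length RNA acted by being diced, ready-made products at the same molarity should act at least as quickly and strongly.

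We should also ask about innate immune sensing, since in vitro transcripts carry a 5′ triphosphate and sometimes double-stranded by-products, unlike synthetic mimics. But both deletions are transcribed too, and they sit at 0.80, level with the mimics and vault RNA. That argues against a general transcript effect. Contamination would have to be peculiar to the full-length preparation, which is a modest concern if we purify them all alike and see clean bands.

So we report a 40% reduction in MTT signal relative to vault RNA 1-1 at 10 nM and 24 hours, with no detectable change for either deletion or either mimic, to within roughly 10%. We call it MTT signal because the assay doesn't separate slower division from death or reduced metabolism. The form to follow up is intact 101 nt nc886, whose activity here appears to need both ends and isn't reproduced by either microRNA.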